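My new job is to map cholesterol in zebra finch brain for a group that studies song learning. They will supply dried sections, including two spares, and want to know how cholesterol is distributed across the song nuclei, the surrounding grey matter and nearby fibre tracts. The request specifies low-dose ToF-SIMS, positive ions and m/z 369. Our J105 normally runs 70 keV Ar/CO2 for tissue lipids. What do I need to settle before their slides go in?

An m/z 369 count appears only when an impact lifts cholesterol from the section and it ends up as a positive ion that has lost water. My picture will therefore depend on the projectile as well as on the bird.

Leaving Ar/CO2 on is tempting because it is soft. But in dried mouse brain, at low dose and in this polarity, it gives fewer cholesterol counts than 40 keV C60, which breaks the molecule up more. Grey matter in the mouse cerebellum comes out almost empty. If that happened here, the group could mistake a detection failure for a feature of the song system.

Simply changing to C60 would not protect me. It can give excellent counts, but it can also nearly lose grey matter, and laboratories get different results. Water clusters show cholesterol clearly in both grey and white matter, and their white-to-grey contrast is the closest of the three to the concentration ratio. Those are the things this job needs. What I know comes from rodent brain, so I will begin with water and confirm the choice in finch.

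First, I will set up CO2-doped water clusters of about 20,000 molecules at 70 keV, with a dose of about 1e12 ions/cm².

Next, I will mark neighbouring untouched fields on a spare section. Birds lack the layered mammalian cortex, so I will use an even stretch of pallial grey matter.

Then I will image some fields with water and the rest with Ar/CO2, collecting positive ions at equal dose and using each field only once.

Finally, I will compare the cholesterol yields. If water exceeds Ar/CO2 by much more than the fields differ among themselves, our standard beam is under-reading finch grey matter.

I am scheduling the changeover to water, with a spare slide first in the queue.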